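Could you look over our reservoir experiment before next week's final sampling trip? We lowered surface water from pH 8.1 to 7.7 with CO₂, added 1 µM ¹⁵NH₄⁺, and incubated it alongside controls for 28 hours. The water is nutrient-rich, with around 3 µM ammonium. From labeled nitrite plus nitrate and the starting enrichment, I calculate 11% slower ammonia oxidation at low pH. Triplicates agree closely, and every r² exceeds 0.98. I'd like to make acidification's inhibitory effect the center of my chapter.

Use the trip to test whether that 11% reflects oxidation at all. Plankton regenerate unlabeled ammonium, so your estimate is roughly the true rate multiplied by mean enrichment over starting enrichment. Faster turnover at low pH could explain the entire decrease. Triplicates share this bias, and even a halving of enrichment can leave r² near 0.99 while costing over a quarter of the rate.

1. At each pH, give one bottle set ¹⁵NH₄⁺ plus unlabeled nitrite and another ¹⁵NO₂⁻ plus unlabeled ammonium, all at 1 µM.
2. Sample four times, starting at zero, for concentrations and ¹⁵N fractions of nitrite and nitrate. Treat nitrate aliquots with sulfamic acid to remove nitrite.
3. For the ¹⁵NO₂⁻ set, calculate nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt), where f is nitrite's average labeled fraction. Ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f)N, which does not depend on ammonium labeling. Confirm that nitrate gains the ¹⁵N that nitrite loses.
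4. If possible, follow ammonium enrichment in the first set and divide by its time average.

Write "inhibition" only if the decrease survives step 3 or 4. Until then, you have apparent rates that cannot separate slower oxidation from greater dilution.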